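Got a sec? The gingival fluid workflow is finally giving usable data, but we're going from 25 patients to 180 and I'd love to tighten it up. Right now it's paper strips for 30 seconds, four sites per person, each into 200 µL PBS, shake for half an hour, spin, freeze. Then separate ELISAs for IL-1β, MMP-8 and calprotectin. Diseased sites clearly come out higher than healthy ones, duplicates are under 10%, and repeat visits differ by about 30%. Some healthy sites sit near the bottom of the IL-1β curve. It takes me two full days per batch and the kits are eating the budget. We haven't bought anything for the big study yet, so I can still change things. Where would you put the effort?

I'd put it into reducing the number of assay wells, because your collection is working. Duplicates under 10% against 30% between visits mean that most variation is biology and sampling.

The biggest saving is pooling. Four sites from 180 patients is 720 samples, or about 54 plates per visit in duplicate across three markers. If your question is about patients, one pool each cuts that to about 15. If you need healthy versus diseased sites, make two pools per person. Elute strips separately and pool aliquots, so you can go back.

If you need every site, run singles with 10 to 20% duplicated, which nearly halves the cost. Then price antibody pair kits, which are much cheaper if you can coat plates yourself. Multiplexing saves more time, but calprotectin and MMP-8 usually need far more dilution than IL-1β, so they may not share a well.

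For the low IL-1β, try eluting in 120 µL, if that leaves enough for your wells, with 0.05% Tween 20 and 0.5% BSA to limit losses. Strips may retain some proteins more than others, so before ordering, compare a known mix of all three markers eluted from a strip with the same amount added straight to buffer. If recovery is poor, try another strip type. If IL-1β stays low, use a high-sensitivity kit for healthy sites only.

Compare any changes with your current method on about 20 samples, then buy single lots. Keep each patient's visits on one plate, with a pooled control on every plate. Report amounts per 30 second sample, collect before probing, and discard bloody strips.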